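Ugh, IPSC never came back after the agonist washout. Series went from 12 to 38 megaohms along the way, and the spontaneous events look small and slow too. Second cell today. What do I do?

You've lost access, most likely from membrane resealing over the tip. Tripling the series resistance shrinks and slows both evoked and spontaneous currents, so this cell can't tell you whether the drug washed out. Exclude the washout, and keep the agonist measurement only if series was still within about 20% of baseline at that point.

If you still have the cell, try brief, gentle suction. If series falls toward 12 and the events sharpen, you've confirmed the cause. If one or two tries fail, move on to a fresh slice.

With two in a day, check for drift before patching again. Park a pipette in the bath, mark its tip on the screen, and watch for ten minutes while switching solutions. If it moves, tighten the holder, check the O-ring and take the strain off the pressure tubing. If the slice moves or the bath level changes, reseat the harp and match the flow between lines. A jump in series at a solution switch suggests movement or a bubble, while a steady creep with everything still suggests resealing or clogging.

For that, use slightly larger tips, around 2.5 to 3.5 megaohms, and a fresh, filtered aliquot of internal kept on ice. Check that it's about 290 mOsm, some 10 to 20 below your ACSF. Choose a smooth cell, avoid pressing deeply into it, and make sure the break-in is complete. Wait five to ten minutes before starting baseline, watch a 5 mV test pulse on every sweep, and only add drug once access is steady. If cells look swollen or shrunken throughout the slice, cut fresh ones. If long recordings keep failing, shorten the application and reverse it with an antagonist.

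Should the IPSC stay down in a cell with stable access, then consider lingering agonist or long-term depression. Recovery with an antagonist points to lingering drug, which is especially common with cannabinoids, and a drug-free recording will reveal ordinary rundown.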